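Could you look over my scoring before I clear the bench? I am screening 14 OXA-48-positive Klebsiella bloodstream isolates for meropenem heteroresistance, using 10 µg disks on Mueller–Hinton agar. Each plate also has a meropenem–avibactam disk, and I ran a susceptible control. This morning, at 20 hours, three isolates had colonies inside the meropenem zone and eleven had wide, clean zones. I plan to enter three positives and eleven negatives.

Inner colonies arise from rare survivors, which may grow too slowly to be seen at 20 hours. Your eleven clean zones are therefore undetermined.

Record today's diameters, photograph everything, and return the same plates, control included, to 37 °C until 40 hours in total. Discrete colonies of the same species at either reading make an isolate positive. Only zones still empty at 40 hours are screen-negative.

Clear control and combination zones argue against drug decay alone explaining late growth. If colonies appear in the control zone, repeat the run.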